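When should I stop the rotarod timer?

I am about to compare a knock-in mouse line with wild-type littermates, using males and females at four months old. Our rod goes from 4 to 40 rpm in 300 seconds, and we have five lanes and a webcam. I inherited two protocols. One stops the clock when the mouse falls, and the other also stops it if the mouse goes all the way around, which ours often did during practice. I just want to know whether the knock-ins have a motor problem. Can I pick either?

Leave the mouse on when it first rides a full turn, write down that time, and keep the clock running. You need both times from the same trial.

A genotype difference can arise mostly after that first passive rotation. If both groups walk equally long but wild types cling longer, your second protocol would miss a real phenotype. Your first would detect it, but you might wrongly call it poor coordination.

1. End each trial only at a fall or 300 seconds. Flag trials that hit the limit or had no rotation, and add a faster ramp if many hit the limit.
2. Count every passive rotation. Five lanes are hard to watch, so use the webcam or run fewer mice together.
3. Take walking time as the time to the first rotation, or the whole trial if there was none. Subtract it from total time to get remaining time, which includes any resumed walking.
4. Analyze all three times and the rotation count by genotype and sex, with trials as repeated measures. If remaining time is often zero, get confidence intervals by bootstrapping whole mice, keeping each animal's trials together.
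5. See where the gap opens. The differences in mean walking and remaining time sum to the total difference.

If knock-ins walk for less time, that is consistent with impaired coordination. If they walk about as long but rotate less and fall earlier, suspect reduced ability or motivation to hold on. Only call walking unaffected if its confidence interval rules out a deficit you would care about.

Weigh the animals, since heavier mice may cling less well, and measure grip strength or wire hanging before claiming weakness. Assess learning separately, from improvement over trials.

There is little evidence on how often lines differ mainly in holding on, but this scoring lets you check yours.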